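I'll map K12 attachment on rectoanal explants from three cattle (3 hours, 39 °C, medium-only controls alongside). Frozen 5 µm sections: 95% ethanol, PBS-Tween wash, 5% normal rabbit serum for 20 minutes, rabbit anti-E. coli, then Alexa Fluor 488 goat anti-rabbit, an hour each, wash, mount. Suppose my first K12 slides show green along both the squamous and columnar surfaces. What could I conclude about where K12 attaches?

Let's start with what makes the green. The goat secondary reports rabbit IgG wherever it sits, and we have just covered the section with 5% normal rabbit serum. That is roughly 0.5 mg/mL of rabbit IgG, usually far more than the primary supplies. Some will remain on the tissue after washing, and the secondary cannot distinguish it from anti-E. coli.

Now let's imagine that no K12 attached at all. We would still expect green along both surfaces, because the blocking step has coated them with the secondary's target. Ordinary antibody stickiness or autofluorescence could add to this, but the block is probably the larger source. Resident E. coli could also stain, although they would appear as discrete rods.

We can check by examining the medium-only sections, which should show similar green. Omitting the primary should also leave the signal, while omitting both primary and rabbit serum should largely remove it.

So we can't yet conclude that K12 attaches to either epithelium. We should restain spare sections using 5% normal goat serum, with no-primary and medium-only controls, and map only bacterium-sized rods on the surface in excess of those controls.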